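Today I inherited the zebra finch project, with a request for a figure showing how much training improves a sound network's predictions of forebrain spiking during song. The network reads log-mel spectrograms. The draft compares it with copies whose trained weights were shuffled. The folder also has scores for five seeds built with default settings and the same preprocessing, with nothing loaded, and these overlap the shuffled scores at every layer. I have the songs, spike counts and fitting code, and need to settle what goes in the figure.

These scores come from playing songs to each network, regressing spike counts on its lagged activations, and testing on held-out songs. A control's score therefore depends on how much usable song information survives its layers.

Shuffling causes trouble when it destroys information that default initialization would preserve. The proposed reason is that large trained weights, once scrambled, saturate units. I would then see the shuffled copies fall below the default ones, and the draft would overstate learning. Here they overlap at every layer. There is no such penalty for this network on these songs, so I will keep the draft's comparison and finish normally.

1. I will use the existing controls. The five default seeds share the preprocessing and contain no trained weights or normalization statistics, so nothing needs rebuilding.

2. I will add the standard reference fit on the network's log-mel input, using the same regression and lags.

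3. I will pick a spectrogram baseline on validation songs, trying both a cochleagram and log-mel features. Uncompressed amplitudes would be too easy to beat.

4. I will read the ordering as I plot it. Early untrained layers belong near the input fit, and only a large shortfall would send me looking for silent or saturated units. They need not reach the cochleagram if it proves the better representation.

5. I will quote trained minus mean default score as the benefit, with the seed spread and the baseline beside it. With spectrogram input, a small value would not surprise me.

6. I will note that the draft's gap equals this benefit plus the default-minus-shuffled difference. That last term is about zero, so the draft's conclusion stands.

The caption can say that both controls give the same answer. I will confine that statement to this model and these songs, since other stimuli or architectures could behave differently.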